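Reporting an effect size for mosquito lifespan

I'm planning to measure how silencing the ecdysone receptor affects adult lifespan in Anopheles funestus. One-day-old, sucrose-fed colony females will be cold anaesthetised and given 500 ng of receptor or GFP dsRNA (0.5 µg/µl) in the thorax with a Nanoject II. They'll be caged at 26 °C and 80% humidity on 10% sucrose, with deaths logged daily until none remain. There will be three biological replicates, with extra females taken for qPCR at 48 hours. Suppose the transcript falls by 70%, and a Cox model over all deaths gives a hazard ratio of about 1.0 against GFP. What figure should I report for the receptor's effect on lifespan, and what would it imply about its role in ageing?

Delivering 500 ng at 0.5 µg/µl means injecting 1 µl. A female An. funestus weighs roughly a milligram, so that is about her own body mass in fluid. The Nanoject II delivers at most 69 nl per pulse, so you would need about 15 pulses where one or two are usual.

Ordinarily, I would not worry about chilling and injection, because they cause modest early losses that the GFP group shares. At this volume, though, I would expect severe distension, leakage and heavy mortality in the first day or two. Matching the groups does not rescue the comparison. If most females die from the injection, those deaths dominate the Cox model and pull the hazard ratio towards 1, whatever the receptor does later in life. The survivors would be a small, injured, selected group with uncertain retained doses. The 70% knockdown shows that silencing worked in females alive at 48 hours, but not that enough lived to age.

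I would therefore report no figure from this design as the receptor's effect on lifespan. If you already had the data, you could give the hazard ratio of 1.0 with its confidence interval, survival curves and numbers at risk as a description of survival after this procedure. It would not show that the receptor has no role in ageing.

Since you are still planning, check whether the stated concentration is a slip. If it is right, concentrate the dsRNA to about 3.6 µg/µl, which gives 500 ng in two 69 nl pulses, or lower the dose. Pilot that volume against a chilled, uninjected group to confirm good early survival. Then specify in advance that deaths in the first 48 hours will be reported separately, check that knockdown persists at later ages, and report the subsequent hazard ratio, stratified by replicate, alongside median lifespans.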